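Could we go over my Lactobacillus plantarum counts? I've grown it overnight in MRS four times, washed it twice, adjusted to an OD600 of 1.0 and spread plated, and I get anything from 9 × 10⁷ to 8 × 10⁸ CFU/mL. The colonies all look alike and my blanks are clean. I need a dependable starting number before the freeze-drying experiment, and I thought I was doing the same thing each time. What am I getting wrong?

Most likely you're doing nothing badly wrong, but the overnight cultures differ in condition. OD counts dead and injured cells too, and L. plantarum takes MRS down to about pH 4 or below, so extra hours in acid can change the viable count. Your upper figure is plausible for an OD of 1.0, so I'd suspect the low runs.

1. Culture age is the first thing to fix. Grow a starter from a fresh colony, inoculate at 1%, and harvest at a fixed time, say 16 hours at 30°C, recording OD and pH. Early stationary phase also generally suits freeze-drying.

2. Chains and clumps each give one colony, and washed pellets don't always disperse equally. Check under the microscope, resuspend in a small volume by pipetting before topping up, and vortex for a timed 30 seconds.

3. An OD of 1.0 is beyond the linear range of many instruments. Read a dilution at 0.2 to 0.5 against the wash buffer and calculate back. This alone is unlikely to explain ninefold.

4. Handling can add losses and scatter. Wash in PBS or saline, dilute in saline with 0.1% peptone, change tips at every step, and plate within 30 minutes. Count plates with 30 to 300 colonies at 48 hours, and recheck at 72 for injured stragglers.

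To separate these, sample one culture at 14, 18 and 24 hours, wash and adjust as usual, and run three independent dilution series from each. Counts falling with age implicate harvest time, while disagreement within a sample points to mixing or clumps. Then repeat your fixed protocol on three days. Agreement within about twofold is good enough.

Even if some spread remains, you can go ahead. Plate each batch in its protectant just before freezing, rehydrate the dried vials to their original volume, and calculate survival against that batch's own count. The OD then only needs to get you close.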